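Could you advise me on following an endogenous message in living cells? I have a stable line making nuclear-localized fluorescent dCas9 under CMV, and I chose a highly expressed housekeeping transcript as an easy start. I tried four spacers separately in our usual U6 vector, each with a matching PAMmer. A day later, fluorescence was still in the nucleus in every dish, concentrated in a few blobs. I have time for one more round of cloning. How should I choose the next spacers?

Keep a spacer you already have and express more of it. All four constructs probably made too little guide for so much dCas9, leaving empty protein in nucleoli. A fifth would share that weakness.

1. Clone six full repeats of the promoter, spacer, scaffold and terminator unit into one vector, plus a three-repeat version.
2. If you can, reduce dCas9 with an inducible promoter.
3. Compare one, three and six repeats, with PAMmer, against equivalent non-targeting plasmids.

Nucleoli should fade and targeted cytoplasm should brighten as copies increase. The best number depends on your cells.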